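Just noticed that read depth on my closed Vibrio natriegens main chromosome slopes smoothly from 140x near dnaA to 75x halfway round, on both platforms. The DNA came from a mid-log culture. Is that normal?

Yes, that's normal for a growing culture. Replication starts at the origin near dnaA and runs in both directions to the terminus, about halfway round. Most mid-log cells are partway through that process, so they carry more copies of the DNA near the origin. Your ratio of about 1.9 is unremarkable for V. natriegens, which can show steeper slopes at full speed, and seeing it on both platforms confirms that it was in the DNA itself.

For a quick check, plot depth in 10 kb windows. It should fall to one trough and climb back to about 140x, with the two ends matching. Chromosome 2 should have a shallower slope and a lower peak, because it starts replicating later and finishes at about the same time. Only abrupt steps or gaps would deserve a closer look, by checking whether long reads span them.

The assembly needs no correction, and 75x is ample for polishing and variant calling. If you estimate gene copy number, compare against the neighbouring sequence, since the genome average will mislead you. Should you ever need flat coverage, extract from a stationary-phase culture.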